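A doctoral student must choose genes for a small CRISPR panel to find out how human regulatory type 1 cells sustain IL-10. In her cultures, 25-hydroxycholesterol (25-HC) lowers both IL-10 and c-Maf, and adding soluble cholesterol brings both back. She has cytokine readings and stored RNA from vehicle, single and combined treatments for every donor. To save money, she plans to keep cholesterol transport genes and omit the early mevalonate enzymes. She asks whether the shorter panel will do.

The omission is justified only if IL-10 recovered while the early pathway stayed suppressed. Consider how her readings arise.

Write output as Y = f(C, P, H), where C is available cholesterol, P is pathway activity and H is effective 25-HC. Raising H represses SREBP-2 targets, which can lower both P and C. Attributing the rescue to C requires that the supplement leave P low and H unchanged.

Feedback theory suggests that P will stay low. Yet soluble cholesterol can restore the transcripts that 25-HC repressed, for unknown reasons. All three variables may therefore move together, and Y alone cannot identify the responsible one. The procedure follows from this.

1. Observe the block during rescue. Assay LDLR, HMGCS1, FDFT1 and DHCR7 in all four RNA samples per donor. Because PCR product roughly doubles each cycle, relative abundance is E = 2^(−ΔCt), with ΔCt = target Ct − reference Ct. Then R = E(treatment)/E(vehicle) removes the donor's baseline.

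2. Read R in the combined treatment, since this decides the panel. If it remains as low as with 25-HC alone, bypass is probable and her shortlist is reasonable. If it approaches 1, supply, resumed synthesis and neutralisation are indistinguishable, and the early enzymes must stay.

3. Vary P without H. Titrate atorvastatin around 5 µM, with and without 250 µM mevalonate. Reversible suppression supports a pathway requirement. Mevalonate need not reverse 25-HC, which also represses later enzymes.

4. Separate P into branches. See whether prenyltransferase inhibitors copy the statin, and whether farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol reverses it. Prioritise any branch implicated.

5. Measure C before assuming it fell, remembering that totals can conceal changes in individual membranes.

R reports expression, so a claim about flux needs isotope tracing. Transport genes still merit a place because lipid supply may contribute, and c-Maf enters only as a candidate mediator.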